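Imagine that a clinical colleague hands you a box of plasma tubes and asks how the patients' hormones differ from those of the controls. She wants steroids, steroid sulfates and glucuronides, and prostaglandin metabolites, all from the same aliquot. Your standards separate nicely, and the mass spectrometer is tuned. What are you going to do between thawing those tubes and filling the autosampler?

You have to remove protein to protect your column. But many of these molecules ride on proteins, so some end up in the pellet you throw away. Would phosphoric acid knock them loose? It sounds sensible, yet you can end up recovering less.

Cut up the carriers first. Once your internal standards are mixed in, add proteinase K to 0.4 milligrams per milliliter and calcium chloride to 5 millimolar, and shake for fifteen minutes at 37 degrees. That is the step to remember. Now precipitate in the cold with half a plasma volume of 0.1 molar zinc sulfate and one volume of methanol. Spin, bring the supernatant down to 25 percent methanol with water, and load conditioned HLB. Rinse with water, then 5 percent acetonitrile, and elute with acetonitrile.

You will be measuring totals rather than free hormone. This hasn't been widely replicated, so split a sample, digest half, and compare raw peak areas. Why raw? Your internal standard can vanish alongside the analyte, leaving a perfectly reassuring ratio.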